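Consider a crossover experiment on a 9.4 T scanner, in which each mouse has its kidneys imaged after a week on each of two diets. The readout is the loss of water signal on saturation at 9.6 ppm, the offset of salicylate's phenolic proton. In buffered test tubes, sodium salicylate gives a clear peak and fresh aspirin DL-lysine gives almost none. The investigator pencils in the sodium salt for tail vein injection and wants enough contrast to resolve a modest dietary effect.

The test tubes contain no esterases. In a mouse, blood and liver esterases convert aspirin to salicylate within minutes, so delivery can matter more than activation. Intravenous aspirin DL-lysine can give faster-rising kidney contrast, roughly three times that of equimolar sodium salicylate. Weaker albumin binding is a possible but untested explanation.

Choose the agent in living animals before starting the crossover. Prepare both fresh at 300 mM, and confirm that 100 µL is tolerated, since this supplies about 240 mg/kg of aspirin. Acquire a B0 map, an unsaturated reference M0, and baselines at ±9.6 ppm, using 6 µT saturation for 3 seconds and a 10-second repetition time. Inject, then alternate offsets for 60–70 minutes. Both agents peak at 30–40 minutes, so a short scan hides their difference. From the saturated signal Mz, calculate ST = 1 − Mz(+9.6 ppm)/M0, subtract the baseline mean, and smooth over about 20 images.

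The ratio rests on limited evidence from healthy kidneys at 11.7 T, so let pilot curves from your own scanner decide.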